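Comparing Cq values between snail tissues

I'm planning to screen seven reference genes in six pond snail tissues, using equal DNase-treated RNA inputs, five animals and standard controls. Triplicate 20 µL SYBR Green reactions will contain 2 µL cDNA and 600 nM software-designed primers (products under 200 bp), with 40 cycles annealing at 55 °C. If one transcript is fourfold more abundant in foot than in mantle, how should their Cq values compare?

The transcript first has to leave the tissue with the rest of the RNA. General extraction losses are offset by using equal RNA inputs, so the relevant fourfold difference is per unit of total RNA. DNase removes competing genomic template, and reverse transcription should convert a similar fraction of the same sequence in both samples.

Snail mucus and mantle pigment could travel with the RNA and inhibit reverse transcription or PCR. Shifting the comparison by one cycle would require about a twofold difference in effective yield between tissues. That is possible with dirty extracts, but purification and dilution into the reaction make it a poor default assumption, and a dilution series would reveal PCR inhibition.

In the well, primers could also form dimers or copy other sequences, and SYBR Green would report those products too. They would need to supply a substantial share of the fluorescence at threshold to compress the difference. Reference transcripts are usually abundant and cross threshold well before dimers emerge late in the run. Neither 600 nM primers nor annealing at 55 °C is unusual, and melt curves and no-template controls would expose an offending pair.

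The fourfold ratio should therefore survive to the readout. The foot Cq should be about two cycles lower than the mantle Cq, because two doublings make up a fourfold difference, so 20 in foot would correspond to about 22 in mantle. At 90% efficiency, the gap would be about 2.2 cycles.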